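In human breast tumors, CD25+CD127+ CD4+ T cells can resemble activated regulatory T cells (Tregs) despite retaining CD127. By gene expression, these double-positive cells cluster with some of the CD25+CD127− Tregs, apart from CD25− conventional T cells (Tconv), in a group high in FOXP3, CCR8, LAYN and CTLA4. They can also share T cell receptor (TCR) clones with both Tregs and Tconv. Calling them conventional on CD127 alone can raise measured Treg–Tconv overlap, because the clones they share with Tregs are then scored as Treg–Tconv clones. Whenever you compare these repertoires in tumors, check where your gates put the double-positive cells.

One possible explanation for the resemblance is that they are Tconv converting into Tregs. Another is that they are established Tregs carrying some CD127, perhaps mixed with activated Tconv. If they do come from Tconv, the added overlap reflects real common origin, but pooling still hides which cells carry it.

Keep three populations separate: CD25− Tconv, CD25+CD127− Tregs and CD25+CD127+ cells. When cells are scarce, index-sort all CD4+ cells to link each cell's surface phenotype, transcriptome and TCR. To check identity, add FOXP3, CCR8 and CTLA4 to a CD4/CD25/CD127 stain and compare the three gates within each tumor. If the double-positive cells match Tregs, describe them as Treg-like. That establishes neither suppression nor lineage, because activated Tconv can transiently express FOXP3. Two peaks suggest a mixture.

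Then compute each patient's Treg–Tconv overlap twice, first with the double-positive cells separate and then with them pooled into Tconv. A clear change in either direction means that your result depends on the gate. Don't expect separation to remove all overlap, as substantial Treg–Tconv sharing can remain.

The Treg-like expression is known from locally advanced or metastatic breast cancer, largely after chemotherapy. In untreated early breast tumors, FOXP3+CD127+ cells also share clones with Tregs, but check first that your CD25+CD127+ gate captures those cells. Don't assume that the pattern carries over to blood, normal breast, lymph nodes or other cancers.

CD25− CD4+ cells in breast tumors have conventional transcriptomes and can still be counted as Tconv. In blood, standard CD25+CD127-low and CD25− gates separate Tregs from Tconv cleanly, and both exclude double-positive cells. Analyses of the total CD4+ repertoire without subset labels are unaffected.

If your conclusion rests on Treg–Tconv overlap in breast tumors, report CD25+CD127+ cells as their own population, and count them as conventional only if they match the CD25− cells from the same tumor.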